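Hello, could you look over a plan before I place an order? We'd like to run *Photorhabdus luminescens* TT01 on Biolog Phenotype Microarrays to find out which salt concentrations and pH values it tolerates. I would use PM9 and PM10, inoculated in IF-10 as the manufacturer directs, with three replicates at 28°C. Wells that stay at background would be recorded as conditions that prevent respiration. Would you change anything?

Your plan is fine. *Photorhabdus* gives misleading negatives on nutrient plates inoculated in IF-0a, where it grows and respires poorly, and those are the plates for which I'd try supplemented, modified M9. You are using PM9 and PM10 in IF-10, and these work with *Photorhabdus* without supplements. Whether IF-0a inhibits the cells or lacks something has no bearing on your run.

Order the standard fluid, inoculate as directed, and run your three replicates at 28°C. Compare the curves across each salt and pH series, and report the tolerance limits as usual.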